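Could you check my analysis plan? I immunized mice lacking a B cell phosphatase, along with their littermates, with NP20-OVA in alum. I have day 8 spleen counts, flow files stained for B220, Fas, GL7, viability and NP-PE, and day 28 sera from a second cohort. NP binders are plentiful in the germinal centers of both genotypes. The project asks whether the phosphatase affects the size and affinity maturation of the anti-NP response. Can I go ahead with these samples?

A hasty verdict would reject your samples because the conjugate is dense, and would cost you mice for no reason. Heavy haptenation causes trouble when the question is competition between specificities. NP cells then crowd out OVA cells so thoroughly that a gene has little room to increase their lead. That question requires two lighter conjugates with opposite dominance and a stain for each population.

You are asking about the size and affinity of the NP response itself, and NP20-OVA suits both. Proceed as usual.

1. Gate live B220+ Fas+ GL7+ cells, and calculate the frequency and number of NP binders per spleen. Report total germinal center size too.
2. Titrate the sera for IgG1 on sparsely and densely haptenated NP-BSA. Divide the first titer by the second for an index of affinity maturation.
3. Compare genotypes with each mouse as one replicate, and give confidence intervals.

Word your conclusion in terms of anti-NP magnitude and affinity. You need no new conjugate or additional probe to support it.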